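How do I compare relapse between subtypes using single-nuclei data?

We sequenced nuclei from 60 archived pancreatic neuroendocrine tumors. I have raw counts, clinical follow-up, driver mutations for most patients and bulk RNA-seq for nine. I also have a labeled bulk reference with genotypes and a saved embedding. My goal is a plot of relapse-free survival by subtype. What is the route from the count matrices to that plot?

Your curves depend on the labels, and the key choice is to derive those from neoplastic nuclei only. Pooling everything looks like the natural match to bulk, but sampling, nuclear recovery and RNA content all change the mixture. A tumor with many acinar or immune nuclei can drift toward references rich in those cells and enter the wrong survival group.

1. Find neoplastic nuclei using markers and inferred copy number. Set aside stroma, immune cells and normal pancreas, including islets.
2. Add up their raw counts for each tumor. Record the neoplastic fraction, and make an all-nuclei sum for comparison.
3. Quantile-normalize each set to the reference's log-scale distribution.
4. Model each reference gene on batch and driver genotype, giving zero weight to ungenotyped samples and those dominated by normal tissue. Across your genotyped tumors, compute offset = mean(observed expression − reference expectation for that genotype). Subtract it from every profile, handling the two sets separately.
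5. Keep the variable genes behind the reference clusters. Fill missing ones with the mean of about 15 nearest bulk samples by cosine distance.
6. Center genes as the reference did, project into the saved embedding and label each tumor from its neighbors. A cluster defined by normal pancreas represents contamination and gets no survival curve.
7. Favor the neoplastic call in conflicts, and inspect the normal cells involved. Resample tumors with few neoplastic nuclei, leaving unstable ones unlabeled.

Results are mixed between labs, so use your nine bulk pairs to see which construction works better here. Check markers and centroid correlations too. Genotype agreement is not independent support, since genotype entered the correction. Subtypes defined mostly by stromal or immune expression may be missed.

Settle the labels before looking at outcomes, then draw Kaplan–Meier curves and report how many tumors went unassigned.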